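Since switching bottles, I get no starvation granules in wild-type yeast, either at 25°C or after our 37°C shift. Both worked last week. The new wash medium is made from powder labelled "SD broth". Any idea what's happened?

Your new wash medium almost certainly contains glucose. SD usually means synthetic dextrose or synthetic defined, and powders sold as SD broth normally include glucose at 20 g/l. You would be washing the cells into 2% glucose, which explains why both temperatures failed together.

Check the label for dextrose or glucose. The amount you weigh out is another giveaway, as about 27 g/l means sugar is included, whereas yeast nitrogen base with ammonium sulfate takes only 6.7 g/l. A glucose test strip dipped in the medium will also settle it.

Remake it with 6.7 g/l yeast nitrogen base without amino acids, plus your usual amino acid supplements and no sugar. If your base also lacks ammonium sulfate, use 1.7 g/l and add 5 g/l ammonium sulfate. Wash log-phase cells twice in this at the culture temperature, resuspend, and look at 10 and 30 minutes alongside a sample in the suspect medium. The granules should return in the sugar-free one.

If the powder really is glucose-free, compare its recipe with the old bottle's, and test a fresh culture with some borrowed starvation medium that is known to work. Otherwise, keep the SD broth, suitably supplemented, for growing cells, and write "contains glucose" on the lid.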